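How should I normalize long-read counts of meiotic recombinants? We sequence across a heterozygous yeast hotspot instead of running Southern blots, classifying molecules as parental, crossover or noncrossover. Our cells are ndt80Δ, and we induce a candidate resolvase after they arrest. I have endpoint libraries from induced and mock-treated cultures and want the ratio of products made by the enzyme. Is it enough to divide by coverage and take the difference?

Dividing by coverage is fine, but the difference can mislead you at any sequencing depth. Double-strand breaks keep forming in ndt80Δ cells, and your mock culture repairs many into noncrossovers. The resolvase probably captures some of those intermediates early. That mechanism is inferred, but the practical risk is serious: subtracting the mock can erase the enzyme's noncrossovers and make even resolution look almost entirely crossover-directed.

The remedy is to collect new samples with a stationary background. Use REC104-FRB in an anchor-away strain so that you can turn breakage off. Leave meiosis undisturbed until about 80–85% of cells show full Zip1 synapsis, then add 1 µg/mL rapamycin. Allow roughly an hour, using a pilot to confirm that both recombinant frequencies flatten with rapamycin alone. If they keep climbing, check depletion and wait longer.

Take a baseline sample, induce, and sample that same culture four hours later. Convert counts to fractions of informative reads, then divide the crossover increase by the noncrossover increase. Unbiased resolution gives roughly one, assuming comparable detection of both classes. Avoid interpreting small differences at a single hotspot.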